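Dear student,

A brain imager would naturally trust results that show no relation to average head motion. But if that average is taken after corrupted frames are deleted, it omits the worst movements, and the results may still depend on how many frames each person lost.

An immunologist can be similarly misled by cultured mouse intestine. Overnight, its tiny projections drop into the medium, sometimes taking the whole detectable gene response with them, and the remaining tissue seems inert. The mechanisms differ, but each person has excluded something distinctive and examined only the rest.

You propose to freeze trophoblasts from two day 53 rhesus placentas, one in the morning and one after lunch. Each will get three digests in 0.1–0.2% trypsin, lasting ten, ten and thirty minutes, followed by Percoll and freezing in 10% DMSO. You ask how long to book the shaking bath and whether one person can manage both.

Your timetable excludes everything still attached at minute fifty. That tissue is your equivalent of the deleted frames and the unexamined medium, except that here the valuable material stays put. You would finish on time with a few vials of cells that recover badly.

With these placentas, the useful trophoblasts emerge between about minutes 50 and 200, perhaps because surface material must be cleared first. Expect far more cells then, over 90% positive for cytokeratin 7 and negative for vimentin after Percoll and plating. Early cells manage about 40%, with double-positive cells making up most of the rest.

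Please add five shaken half-hour rounds in 0.2% trypsin, freeze only those, and check a plated sample for both markers next day. Book at least four hours of bath time per placenta, and find a second person or a second day.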